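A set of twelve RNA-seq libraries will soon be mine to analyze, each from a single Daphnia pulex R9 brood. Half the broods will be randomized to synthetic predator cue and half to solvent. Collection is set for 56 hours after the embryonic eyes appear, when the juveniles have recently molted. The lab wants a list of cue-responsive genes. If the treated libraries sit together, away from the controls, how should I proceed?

Same-age R9 broods divide into two expression groups late in the first juvenile instar, about 42 hours after eye appearance. That division is larger than the cue's effect and probably reflects how near each brood is to molting. At that age, a surplus of treated broods in one group can masquerade as a response.

Our animals, though, will be collected at 56 hours, just after a molt. The division isn't seen in R9 then, nor in recently molted juveniles at 30 hours. What does happen in this clone at 56 hours is that broods given synthetic cue cluster away from controls. A separate treated cluster is therefore the response I've been asked to describe, and dropping it would throw that response away.

That leaves me with a standard two-group analysis. I'll keep all twelve libraries, fit a negative binomial count model with `~ treatment`, and control the false discovery rate in the normal way. Then I'll send the lab the gene list with its fold changes.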